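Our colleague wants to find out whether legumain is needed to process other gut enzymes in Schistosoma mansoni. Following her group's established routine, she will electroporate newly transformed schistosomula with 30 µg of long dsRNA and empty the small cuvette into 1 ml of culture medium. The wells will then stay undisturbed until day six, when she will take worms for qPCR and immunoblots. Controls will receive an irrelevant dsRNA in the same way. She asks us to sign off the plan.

The thing to look for in any such protocol is a rinse or a transfer to dsRNA-free medium just after the pulse. That leaves gut transcripts almost untouched in worms of this age, because strong knockdown relies on dsRNA staying in the culture.

Her plan has no such step. All 30 µg goes into roughly 1 ml, so the worms spend six days at about 30 µg/ml, which is a full soaking dose. That exposure normally removes upwards of three quarters of a gut transcript.

Success would not show that the pulse delivered the dsRNA, and she might do equally well without it. Her question is about legumain, however, and the answer is the same whichever step gets the dsRNA in. Her controls are pulsed too, so the handling is matched.

Knockdown is not equally good in every laboratory, so she should use her day-six qPCR to confirm it against the irrelevant-dsRNA worms in each batch before reading the blots. We approve the protocol unchanged.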